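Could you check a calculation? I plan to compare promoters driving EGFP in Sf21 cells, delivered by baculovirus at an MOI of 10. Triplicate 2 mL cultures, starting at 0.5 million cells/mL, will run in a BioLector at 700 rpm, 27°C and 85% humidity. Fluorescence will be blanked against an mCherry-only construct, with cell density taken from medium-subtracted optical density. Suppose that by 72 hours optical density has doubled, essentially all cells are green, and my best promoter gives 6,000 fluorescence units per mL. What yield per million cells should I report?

Your calculation depends on what the doubled optical density represents. The tempting route is to say that 0.5 million cells/mL became 1 million, giving 6,000 units per million cells. That assumes a cell at 72 hours scatters as much light as a cell at the start.

At an MOI of 10, essentially every cell is infected in the first round, consistent with your uniformly green culture. Baculovirus arrests the cell cycle, so there should be little division after infection. The cells instead swell, with enlarged nuclei and altered internal structure, all of which changes their scattering. As a rough guide, a 25 to 40% increase in diameter gives 1.6 to 2 times the cross-sectional area and 2 to 2.7 times the volume. That is ordinary for infected Sf21 cells and could account for most or all of your doubling. For the cell number really to double, nearly every cell would have to divide despite being infected.

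Neither blank corrects this. Subtracting medium removes the medium's signal, and the mCherry construct removes background fluorescence, but neither converts swollen cells back into a count. The error should largely cancel in ratios between promoters if all the viruses cause similar swelling, but it remains in an absolute yield per cell.

I would therefore divide by the density at infection: 6,000 units/mL over 0.5 million cells/mL gives about 12,000 units per million cells, twice the figure based on optical density. Report it as "per million cells at infection". Check the 72-hour number and diameter with a haemocytometer or cell counter, including dead cells, since they also contributed EGFP. A little early division would lower the yield per harvested cell, to 10,000 if you count 0.6 million/mL, for example.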